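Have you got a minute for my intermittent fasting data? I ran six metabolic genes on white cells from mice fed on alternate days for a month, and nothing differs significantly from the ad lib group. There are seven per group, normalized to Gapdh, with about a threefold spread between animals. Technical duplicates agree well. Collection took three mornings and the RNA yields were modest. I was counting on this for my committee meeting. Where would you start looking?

I'd start with when each mouse last ate. On alternate-day feeding, three mornings can mix freshly fed and fasted animals, and metabolic transcripts often follow the last meal more than the month's regimen. Plot each mouse's ΔCt by collection morning, marking group and feeding state. If both groups were sampled each day, include morning in the model. If they were collected on separate days, diet and batch may be inseparable.

Next, look at raw Gapdh Cts, since Gapdh can respond to diet. Run two more references, such as Rplp0 and Ppia, on leftover cDNA and normalize to the geometric mean of the stable ones. Then consider cell mix, which fasting changes considerably. Cd19, Cd3e and S100a8 would give you a rough check. Your duplicates argue against pipetting trouble.

There may also be no large effect. A threefold spread is not unusual in blood, and seven per group could easily miss a 1.5-fold change. If you banked liver, Cpt1a and Hmgcs2 there would be a useful comparison.

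For the committee, show individual points, fold changes with confidence intervals, and body weights. Then propose a repeat sized from your observed variance, with separate post-fast and post-feeding groups, one collection time and differential blood counts. That makes this a useful pilot.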